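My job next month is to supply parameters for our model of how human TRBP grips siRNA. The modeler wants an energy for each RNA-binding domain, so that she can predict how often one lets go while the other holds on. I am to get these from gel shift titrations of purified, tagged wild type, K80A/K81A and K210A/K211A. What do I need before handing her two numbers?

Her model will treat each mutant as one protein holding on by its remaining domain. That is the weak point. Both mutants lose affinity but form a single slow band, and their complexes are far above 1:1 and swell as protein is added. A tidy fit would hide this, and all her predictions would inherit the wrong reaction.

So I need sizes before energies. I'll book the Superdex 200 and inject all three proteins at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl, along with RNA alone and protein alone. I'm looking for mutant peaks that elute ahead of wild type or keep advancing. The wild-type peak holds still across the upper two concentrations.

RT ln[Kd(mutant)/Kd(wild type)] goes into her model only for steps with the same stoichiometry. For oversized complexes, she gets an apparent Kd and a size as descriptive data. To obtain each domain's own affinity, I'll start with isolated domains and confirm that they are monomers before titrating them.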